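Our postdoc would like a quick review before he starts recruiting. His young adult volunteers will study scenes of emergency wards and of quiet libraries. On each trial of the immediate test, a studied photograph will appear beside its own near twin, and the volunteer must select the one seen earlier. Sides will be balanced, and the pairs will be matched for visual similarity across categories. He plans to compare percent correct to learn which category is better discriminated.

A hasty review would reject this plan for relying on a single score, and would send him off to collect answers he doesn't need. That objection belongs to tests in which a lookalike appears alone and is labeled "old," "similar" or "new." There, young adults tested immediately on scenes show a neutral advantage when "new" is counted and an emotional advantage when "similar" is counted. Neither count has been shown to be the better measure, so both must be reported.

His volunteers will instead select one of two photographs. They never decide whether a near twin deserves "similar" or "new," and he never decides which of those labels deserves credit. Every trial has one correct answer, so there are no rival scores to reverse the ranking.

He should divide correct selections by total trials for each volunteer, separately for wards and libraries, with 50 percent as chance. He should then run a paired comparison and report the mean difference with its confidence interval. Recruitment can begin with the design unchanged.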